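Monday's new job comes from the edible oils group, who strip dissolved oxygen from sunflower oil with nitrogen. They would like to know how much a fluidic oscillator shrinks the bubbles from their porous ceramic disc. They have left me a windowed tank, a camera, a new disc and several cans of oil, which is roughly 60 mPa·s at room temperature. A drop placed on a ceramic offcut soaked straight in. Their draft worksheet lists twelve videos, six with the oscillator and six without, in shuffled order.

That drop soaking in bothers me. A viscous oil that wets the ceramic is likely to be sucked into the pores on each reverse pulse and stay there. The disc could then go on making undersized bubbles on plain flow, by something like 25–45%. On the shuffled sheet, most control videos follow an oscillated one, so the oscillator would look weaker than it is. Pauses are no safe cure, since the change may last thirty minutes or may last until drying.

I am rewriting the worksheet so that all six controls are finished before the disc feels any oscillation.

First, I will set focus, lighting and flow using steady gas through the clean, dry disc. Any oscillator adjustment happens with the tank disconnected.

Second, after bubble size levels off, I will film the controls, spaced to take as long as the oscillated set will. Their slope against time estimates drift.

Third, I will bring in the oscillator, restore the same average gas flow at the tank outlet, wait for a stable size and film the other six.

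Fourth, I will go back to plain flow and film periodically for two hours. These clips get their own label and a time since switching. I must not use them as extra controls or as a drift correction.

Calling the three number-mean diameters S, O and P, in that order, I will report 1 − O/S as the reduction and 1 − P/S as the lingering effect. The gap S − O has to stand well clear of extrapolated drift. On overlaid histograms, I expect the last set to resemble a mixture of the other two. I will believe in a washout time only if its mean and shape both return to within the controls' scatter.

Finally, each independent repeat starts with draining, cleaning and drying the tank and disc, then checking that S comes back. The expected size of the effect rests on little evidence, and sealed vessels may exaggerate it, so one can of oil goes to a full-length run without oscillation to see what time alone does.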